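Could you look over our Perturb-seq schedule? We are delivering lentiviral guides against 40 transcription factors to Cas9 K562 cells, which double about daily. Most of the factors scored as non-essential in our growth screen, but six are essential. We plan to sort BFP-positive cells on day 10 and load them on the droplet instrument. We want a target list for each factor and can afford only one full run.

Move the main run to day 4, with a day 2 collection for the six essential factors. In a dividing, edited pool, a large response at days 3–5 can be gone by about day 7. Cells that keep the factor may take over, or null cells may compensate. BFP only marks guide delivery, and a non-essential score excludes neither process.

Evidence for this fading is narrow and labs disagree, so check it cheaply first:

1. For a few factors, collect small bulk RNA-seq samples on days 2, 3, 4, 5 and 7, with same-day non-targeting and safe-locus cutting controls.
2. At each harvest, measure frameshifts or protein loss, and divide the BFP-positive fraction by that of a parallel culture without Cas9.
3. Book the instrument for the earliest day with a reproducible signature, before cells drop out.

Use three guides per factor and confirm that their fold changes correlate. Expect modest averages, because many cells assigned a guide will retain function. Any factor that looks silent on day 10 alone remains unresolved until sampled earlier.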